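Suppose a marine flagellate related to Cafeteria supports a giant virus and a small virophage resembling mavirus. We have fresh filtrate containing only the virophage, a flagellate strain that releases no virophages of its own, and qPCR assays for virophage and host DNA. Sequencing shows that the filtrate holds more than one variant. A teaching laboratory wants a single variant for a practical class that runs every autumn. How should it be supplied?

Start with what qPCR counts, which is genomes, whether infectious or not. Free mavirus-like particles reportedly lose infectivity when frozen, so thawed filtrate could count well yet infect nothing. An integrated genome, however, is inherited and survives whenever its cell does. We should therefore infect the strain without giant virus, which would kill it, and preserve carriers.

After a week of passaging, let m be the virophage copies per host genome in washed cells. Treating this as the mean number of independent integrations per cell gives a Poisson distribution. The carrier fraction is 1 − e^(−m), and the fraction of carriers with multiple copies is 1 − m·e^(−m)/(1 − e^(−m)).

For m between 0.1 and 0.3, these are 10–26% and 5–14%. Carriers are thus findable and mostly hold one variant. Seeding 0.3 cells per well gives only a few per 96-well plate, so screen several plates and cryopreserve the positives.

Each autumn, induce thawed cells with giant virus, then amplify once at a low virophage dose in unmodified host with giant virus. This relative may tolerate freezing or fail to integrate and reactivate, so first test both thawed filtrate and thawed carriers.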